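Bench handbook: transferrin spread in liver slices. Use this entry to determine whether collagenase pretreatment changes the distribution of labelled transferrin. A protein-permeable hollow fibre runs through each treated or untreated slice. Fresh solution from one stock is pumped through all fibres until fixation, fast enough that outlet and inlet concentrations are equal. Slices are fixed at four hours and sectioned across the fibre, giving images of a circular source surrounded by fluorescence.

A gradient records both the tissue's properties and the history of its source. With soaked beads, one tissue may exhaust its source sooner, making bead measurements and earlier samples necessary. These fibres are continually replenished at one concentration, so compare the four-hour images directly.

1. Image all slices with identical, unsaturated settings, so that intensities are comparable.
2. Mask the fibre and average the signal in 10 µm rings from its outer wall, because the question concerns the surrounding tissue.
3. Subtract profiles from matching slices perfused without label, because treatment may change the background.
4. Scale every profile to the controls' mean innermost ring. A shared reference preserves differences in amount.
5. Calculate each profile's area and fit its decay, choosing the model from the residuals. Area summarises the signal present, while slope describes its decline with distance.
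6. Compare groups with confidence intervals, counting rings from one slice as a single profile because they are not independent. Report differences as effects of pretreatment at four hours, since one time point cannot establish a steady state.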